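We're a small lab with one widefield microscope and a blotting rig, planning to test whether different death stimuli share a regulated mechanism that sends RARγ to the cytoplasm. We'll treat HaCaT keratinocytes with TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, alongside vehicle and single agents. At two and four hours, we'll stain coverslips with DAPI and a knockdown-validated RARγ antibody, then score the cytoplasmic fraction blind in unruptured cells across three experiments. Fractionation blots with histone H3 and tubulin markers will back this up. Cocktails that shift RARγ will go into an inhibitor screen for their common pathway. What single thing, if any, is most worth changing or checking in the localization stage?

The localization stage has to show that RARγ leaves the nucleus selectively, because the screen assumes a regulated pathway. Several sources of error are already covered. Knockdown validation addresses antibody specificity, single agents reveal effects of cycloheximide or TNF alone, and blind scoring limits bias. Widefield haze and cell rounding can inflate the apparent cytoplasmic signal, but fractionation does not share those optical errors.

Suppose, then, that both cocktails give a convincing shift by both methods, yet the screen finds only compounds that keep cells alive. The likeliest explanation would be that dying nuclei had become leaky. TNF plus Smac mimetic activates caspases, which cleave nuclear pore proteins and weaken the permeability barrier while the plasma membrane is still intact. Scoring only unruptured cells therefore does not exclude leakage. The z-VAD in the second cocktail blocks that route but favors necroptosis, in which nuclear integrity cannot be assumed either. Two different kinds of damage could thus resemble one shared mechanism. Sampling at two hours helps, although the fastest-responding cells may already be dying.

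The blot markers would not expose this. Histone H3 is bound in chromatin and stays in a leaky nucleus, while tubulin reports cytoplasmic contamination of the nuclear fraction. Both could look perfect as RARγ, a protein of about 50 kDa that exchanges on and off DNA, diffuses out. What is missing is a marker that is free to escape but normally stays inside.

Passive leakage is therefore a substantial risk, and the most valuable change is to co-stain the same coverslips for an unrelated soluble nuclear protein of similar size, or an expressed NLS-tagged tandem GFP. A cocktail should advance to the screen only if RARγ moves to the cytoplasm in cells that still retain that marker in the nucleus.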